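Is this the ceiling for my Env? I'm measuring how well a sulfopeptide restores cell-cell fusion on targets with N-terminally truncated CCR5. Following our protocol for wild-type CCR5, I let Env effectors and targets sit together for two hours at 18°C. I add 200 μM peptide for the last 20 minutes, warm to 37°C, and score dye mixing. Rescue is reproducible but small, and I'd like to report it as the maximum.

Your cells spend nearly the whole preincubation without peptide. Truncated CCR5 seems to engage over hours, and only once peptide is bound, so those first 100 minutes do nothing for the limiting step. You could be low by severalfold. In addition, 18°C suits wild-type CCR5 but is too chilly for efficient engagement of the truncation.

Put the peptide in when the cells first meet. Hold for two hours at the highest temperature at which that mixture stays unfused, probably near 27°C, then allow two hours at 37°C in the same medium. Determine the wild-type arrest temperature separately. Saturating gp41 inhibitor added right before warming should abolish dye mixing if the arrest is sound.

Report 100 × (F with peptide − F without)/F for wild type, where F is fused cells over fused cells plus unfused, effector-touching targets. Give the coreceptor densities too.

Few Envs have been examined this way, so retain your old schedule and a direct coculture for comparison. Claim a maximum only when longer holds add nothing, and specify that it reflects favorable assembly conditions.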